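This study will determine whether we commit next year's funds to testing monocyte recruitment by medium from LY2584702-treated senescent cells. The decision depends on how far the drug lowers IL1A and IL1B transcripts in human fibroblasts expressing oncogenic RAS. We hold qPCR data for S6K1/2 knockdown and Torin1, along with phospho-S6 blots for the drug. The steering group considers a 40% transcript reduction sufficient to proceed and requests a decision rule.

Funds will remain uncommitted until the drug's transcript effect is measured, because it will probably miss the threshold. Existing data cannot substitute. In this setting, LY2584702 suppresses phospho-S6 with only slight cytokine reductions, and single-kinase knockdown reduces cytokines while largely sparing phospho-S6.

Because the evidence comes from one fibroblast model, we will first pilot split inductions and estimate s, the standard deviation of drug-minus-vehicle ΔCt. We will assume, as a judgment, a 20% reduction (0.32 cycles) and run 9.5(s/0.32)² + 3 pairs, giving about 80% power against no change at two-sided α = 0.025 per gene.

A valid experiment requires transcript responses to Torin1 and combined knockdown. Drug-treated cells must show reduced phospho-S6, retained phospho-4EBP1 and sustained arrest.

We will calculate 97.5% confidence intervals for the mean differences and convert each limit d to a reduction with 1 − 2^(−d). We will proceed if both intervals lie above 40%, decline if either lies wholly below it, and otherwise report the question as unresolved. Declining will not eliminate S6K as a target.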